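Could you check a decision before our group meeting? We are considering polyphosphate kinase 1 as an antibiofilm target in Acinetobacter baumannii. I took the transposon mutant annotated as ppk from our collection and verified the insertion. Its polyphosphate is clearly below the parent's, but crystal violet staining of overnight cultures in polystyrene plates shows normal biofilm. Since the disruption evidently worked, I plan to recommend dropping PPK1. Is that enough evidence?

Not yet. A. baumannii has two PPK1s. Losing PPK1B lowers polyphosphate but spares biofilm, whereas losing PPK1A reduces biofilm with little change in polyphosphate. Depletion therefore cannot identify the copy that matters.

Search your genome by protein similarity and establish which copy you disrupted. Measure polyphosphate and biofilm separately in a mutant of each, keeping any with normal polyphosphate. Complement any defect, and test a double mutant if neither shows one. This pattern rests on one strain and other labs' results are mixed, so check yours before deciding.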